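Substances that travel with a sample can weaken its signal in the next procedure.

Before mass spectrometry, the detergent SDS can reduce peptide losses during bead clean-up. With very small samples, however, concentrations tolerated by larger ones broaden peaks and sharply reduce identifications, apparently because some detergent survives. A preparation can thus count as clean and still interfere with its own measurement.

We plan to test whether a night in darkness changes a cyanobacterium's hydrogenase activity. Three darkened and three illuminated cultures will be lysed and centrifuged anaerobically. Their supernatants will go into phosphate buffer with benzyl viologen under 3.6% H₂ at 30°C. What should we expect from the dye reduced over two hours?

Here too, the analyte arrives with company that may obscure it.

| Role | Peptides | Hydrogenase |
|---|---|---|
| Reassuring step | Bead clean-up | Anaerobic clearing |
| Suspected remainder | SDS | Small inhibitors or oxygen |
| False impression | Few peptides | Little activity |

Expect the traces to flatten after about 30 minutes. Two-hour totals would understate activity in both groups and could blur a difference.

Unlike SDS, the culprit here is no additive that we could simply replace. Since anoxic handling alone may not preserve activity, desalt each supernatant anaerobically, using 0.5 mL on a 5 mL column. Then bring the protein to 0.5 mg/mL with 2.5 mM fresh reduced glutathione. Together these steps roughly double the maximum and prolong the reaction. Compare the cultures by their steepest 30-minute slopes.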